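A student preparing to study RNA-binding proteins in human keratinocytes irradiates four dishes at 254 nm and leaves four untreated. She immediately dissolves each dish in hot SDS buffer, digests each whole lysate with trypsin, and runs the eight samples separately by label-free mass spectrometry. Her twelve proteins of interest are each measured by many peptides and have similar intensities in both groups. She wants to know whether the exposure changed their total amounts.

**1. When does a separately processed unirradiated control mislead?**

It misleads when protein recovered from a Trizol interphase is taken as evidence of RNA binding. Crosslinked complexes bring extra free protein into that layer, so the control understates background. Such work requires mixing isotope-labeled irradiated and unirradiated cells before extraction, then confirming binding by an RNase-dependent gel shift.

**2. Does that concern apply to these eight samples?**

No. She digested whole lysates, so there was no interphase in which free protein could be recovered unequally. Her question also concerns total amounts, to which bound and free molecules both belong. The untreated dishes are a suitable control, and she needs neither pooling nor an RNase test.

**3. How should she analyze the data?**

She should run an ordinary differential abundance analysis. She normalizes the log intensities, compares groups with a moderated t-test, corrects for multiple testing, and reports fold changes with confidence intervals. If the intervals for her twelve proteins lie tightly around no change, she can conclude that exposure left their amounts essentially unaltered.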